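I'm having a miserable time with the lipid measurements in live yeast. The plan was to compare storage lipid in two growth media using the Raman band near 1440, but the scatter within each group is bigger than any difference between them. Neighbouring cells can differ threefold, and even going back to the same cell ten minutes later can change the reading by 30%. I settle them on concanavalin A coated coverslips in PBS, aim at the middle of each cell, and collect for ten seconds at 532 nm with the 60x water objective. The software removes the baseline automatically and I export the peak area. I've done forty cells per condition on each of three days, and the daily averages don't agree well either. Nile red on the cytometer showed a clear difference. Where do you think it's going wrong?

Most likely you're hitting or missing lipid droplets. They're about the size of your submicron focus and they move, whereas the cytometer measures whole cells.

- Map each whole cell in roughly 0.5 µm steps at several depths and sum the spectra, or average with an enlarged spot.
- Divide by the phenylalanine band at 1003 to reduce focus and power variation. Protein also contributes at 1440, so check the lipid ester band near 1745.
- Use fixed baseline points, since fading fluorescence can upset automatic subtraction.
- Match harvest density and time in PBS, because lipid stores change with both.

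First, map five cells twice. If the totals repeat, sampling was the problem. If they fall steadily, reduce the power. For just comparing media, averaging spectra across a washed pellet is easier.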